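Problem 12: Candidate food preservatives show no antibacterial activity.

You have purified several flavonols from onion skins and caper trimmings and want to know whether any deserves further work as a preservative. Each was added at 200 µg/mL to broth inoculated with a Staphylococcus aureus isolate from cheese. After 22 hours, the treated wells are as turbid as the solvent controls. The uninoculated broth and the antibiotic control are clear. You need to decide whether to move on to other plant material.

The usual response is to discard whatever fails at a generous dose, which assumes that less compound must do less. Some flavonols inhibit S. aureus only within a narrow window, with growth returning at just two to four times the minimum inhibitory concentration (MIC). A compound that works at 32 µg/mL could therefore give exactly the cloudy well you saw at 200.

Retest before changing plant material.

1. Record the existing result as "no inhibition at 200 µg/mL after 22 hours; MIC not determined."
2. Prepare each compound at 8, 16, 32, 64, 128, 256 and 512 µg/mL, with equal solvent throughout. This is the essential repair. Wider steps can skip a window, and omitting the top can miss compounds that simply need more.
3. Include solvent controls, medium blanks and a cell-free compound blank at every concentration, since pigment and precipitate can resemble growth.
4. Read every well at 600 nm. For each concentration, calculate percent inhibition as 100 × [1 − (test − compound blank)/(solvent control − medium blank)].
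5. Keep any compound reaching about 50% at any concentration. Do not average across doses or force a sigmoid fit.
6. Run those compounds from 2 to 512 µg/mL, going lower if the bottom well is inhibited. Report the lowest concentration that reproducibly prevents growth and any higher ones that allow it.
7. If growth returns at higher doses, repeat the series with hourly readings for 24 hours to exclude a pipetting error and detect temporary inhibition.

Write "MIC > 512 µg/mL" only when the whole series grows.

Evidence for these windows is limited to a few flavonols, and laboratories disagree even about the same compound. Others, such as myricetin, can kill at high concentrations without regrowth. Let each compound's own series show how it behaves against your cheese isolate.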